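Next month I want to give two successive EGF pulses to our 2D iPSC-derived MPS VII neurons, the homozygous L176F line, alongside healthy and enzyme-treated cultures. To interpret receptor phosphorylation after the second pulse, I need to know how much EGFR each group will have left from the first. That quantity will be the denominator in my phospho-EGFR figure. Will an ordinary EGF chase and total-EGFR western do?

The band weakens as EGF drives its receptor into the cell to be digested, so what remains on the blot is the total EGFR left at that moment. That is exactly my denominator.

When would this readout mislead me? It would if I used it to declare receptor degradation generally intact, or the enzyme useless. These neurons lose EGFR normally while failing to lose the coxsackievirus and adenovirus receptor (CAR), and enzyme replacement fixes the CAR response. For either broad claim I would need both receptors in all three groups.

My figure, though, concerns EGFR itself. Whether CAR has trouble with raft entry or with binding its ligand, a CAR blot could not alter the amount of EGFR I measure.

I'll harvest stimulated and unstimulated wells at baseline, partway through the interval and at the time of the second pulse. I'll keep exposures linear, correct for loading and confirm a clear decline in healthy cells. I expect similar declines across the groups, and I'm going ahead with the ordinary western.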